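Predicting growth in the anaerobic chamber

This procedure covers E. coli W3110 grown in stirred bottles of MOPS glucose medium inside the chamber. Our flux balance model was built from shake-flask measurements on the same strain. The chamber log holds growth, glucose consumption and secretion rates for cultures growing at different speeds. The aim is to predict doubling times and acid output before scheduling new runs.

1. Discard the shake-flask ATP maintenance values first. They absorb errors in respiratory ATP yield and total some 70 mmol/gDW/h in rapid aerobic growth. The anaerobic total is about 20 and changes little with growth rate. Simply turning oxygen off overcharges fast fermentation about threefold.
2. Constrain oxygen to zero, and growth and succinate to logged values, so that the model represents each culture. Group cultures by growth limitation, since each limitation needs its own line.
3. Vary total maintenance, J, until minimum glucose uptake equals the logged rate. This gives the cost that culture implies.
4. Fit J = NGAM + GAM × μ against growth rate μ. Free both coefficients, because a rescaled aerobic line stays too steep.
5. Make NGAM the maintenance reaction's lower bound and write GAM into the biomass reaction. Move ATP, water, ADP, phosphate and protons together to keep it balanced, leaving building-block ATP intact.
6. Compare predictions with acetate, ethanol and formate rates excluded from fitting. Experience in other labs is mixed, so confirm that this holds for our strain.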